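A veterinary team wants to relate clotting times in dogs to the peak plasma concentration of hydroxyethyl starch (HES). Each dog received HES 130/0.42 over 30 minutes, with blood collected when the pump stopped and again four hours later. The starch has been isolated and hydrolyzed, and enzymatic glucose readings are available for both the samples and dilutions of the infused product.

Converting those readings directly risks understating the peak. Enzymes detect only U = T(1 − DS), where T is total glucose and DS is the substituted fraction. Calibration assumes the product's starting fraction, DS₀, so actual/reported concentration equals (1 − DS₀)/(1 − DS).

A rise from 0.42 to 0.50–0.55 therefore puts total-glucose results roughly 15–30% higher. In pigs, that gap largely develops during infusion and persists for four hours. Dogs may differ, so measure T with o-toluidine in every hydrolysate and check DS = 1 − U/T. Report o-toluidine concentrations throughout, including when the pump stopped.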